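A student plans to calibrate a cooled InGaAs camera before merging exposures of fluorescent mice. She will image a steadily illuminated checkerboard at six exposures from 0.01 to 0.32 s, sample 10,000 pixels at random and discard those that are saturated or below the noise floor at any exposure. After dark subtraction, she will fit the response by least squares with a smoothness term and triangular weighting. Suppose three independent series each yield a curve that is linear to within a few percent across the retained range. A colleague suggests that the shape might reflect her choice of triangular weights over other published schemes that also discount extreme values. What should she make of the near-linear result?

Let's imagine that the merged mouse images turn out wrong despite three matching calibrations, and work backwards. Repeats can't expose a choice shared by every fit, so the weighting deserves a look. Weights decide which observations prevail when observations disagree. If each doubling of exposure doubles the dark-subtracted signal, any sensible weighting recovers the same line. We have already removed the saturated and noise-dominated pixels, where disagreement is worst, and the alternative schemes also favour the middle of the range. For the choice to matter, we would need large, systematic conflicts among the remaining well-exposed pixels, which is unlikely with a steady target.

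The smoothness term is shared too. Could it have ironed out a real bend? In the usual formulation, we penalize curvature in log exposure plotted against pixel value. A linear camera gives a logarithmic curve on those axes, so excessive smoothing would push us away from linearity. We also have six known exposures spanning a factor of 32, which constrain the broad shape well. And linearity is what we expect physically from photodiodes accumulating charge below full well.

What about dark subtraction? Even cooled InGaAs has appreciable dark current, so the darks should match each exposure and the sensor temperature. However, a sizeable leftover offset would tend to distort the low end of the recovered curve. To create a false straight line, it would have to cancel a real nonlinearity across the range, and nothing here suggests that coincidence.

She should therefore accept that the camera is linear to within a few percent over the retained range at these settings. Another reasonable weighting should move the curve only slightly, and she needn't hold up the work to compare schemes. She can merge by dividing dark-subtracted values by exposure time and taking a weighted average of those within the calibrated range, keeping gain and cooling unchanged.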